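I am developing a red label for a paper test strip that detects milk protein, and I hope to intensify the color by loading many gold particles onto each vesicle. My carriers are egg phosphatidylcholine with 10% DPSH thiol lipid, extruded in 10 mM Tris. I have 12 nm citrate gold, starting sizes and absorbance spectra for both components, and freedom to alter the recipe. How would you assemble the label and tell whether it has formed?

Your carriers need a positive surface to collect this gold. Although DPSH supplies thiols, its phosphate also supplies negative charge. At your low ionic strength, citrate particles will be turned away before bonding, and most of the color will remain on free gold.

Confirm the negative zeta potential in your buffer, then replace some egg lipid with cationic DOTAP. Aim for 65% phosphatidylcholine, 25% DOTAP and 10% DPSH by mass, and check that the extruded vesicles have changed sign. With 220 µL of colloid stirring at roughly 1 mM gold atoms, introduce 100 µL of vesicles at 3 mg/mL. Continue for two hours at room temperature. These amounts are based on DOPC and may not transfer exactly, so screen several ratios and choose the richest one that does not aggregate.

Judge assembly against the new bare vesicles and the gold stock. Look for a single narrow population that has grown by a few tens of nanometers, a less positive zeta potential, and a plasmon peak about 10 nm redder after subtracting the vesicle background. Together these support attachment, though they establish neither full coverage nor covalent bonding.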